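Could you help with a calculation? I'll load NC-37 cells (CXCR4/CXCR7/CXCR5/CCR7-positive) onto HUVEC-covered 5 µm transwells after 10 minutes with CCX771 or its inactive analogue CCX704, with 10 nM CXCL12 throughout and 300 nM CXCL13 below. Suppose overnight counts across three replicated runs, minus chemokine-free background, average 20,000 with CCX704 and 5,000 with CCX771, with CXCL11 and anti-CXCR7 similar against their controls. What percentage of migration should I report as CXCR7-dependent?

Subtracting chemokine-free wells leaves the chemokine-driven crossing of the endothelium, and CCX704 controls for the vehicle and chemical scaffold. The further loss with CCX771 is therefore the share that needs CXCR7: (20,000 − 5,000) / 20,000 = 75%.

Since these cells follow CXCL13 through CXCR5, could CCX771 simply be inhibiting that receptor? With one compound, that would be a fair question. But a small molecule, a natural chemokine ligand and an antibody would all need to have unintended effects of about the same size, with CCX704 and the other controls lacking them. That is very unlikely, and their shared target, CXCR7, explains the agreement simply. You are also adding no CCR7 ligand to drive migration.

Report that about 75% of background-corrected transendothelial migration toward CXCL13, in the presence of CXCL12, was CXCR7-dependent. Calculate the percentage within each run, give the mean and standard deviation of the three, and show the CXCL11 and antibody results alongside, each against its own control.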